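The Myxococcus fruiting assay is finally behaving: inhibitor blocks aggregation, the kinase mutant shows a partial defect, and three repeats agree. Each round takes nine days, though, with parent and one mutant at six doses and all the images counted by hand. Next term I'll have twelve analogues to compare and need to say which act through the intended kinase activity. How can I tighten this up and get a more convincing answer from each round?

Add a strain carrying an inhibitor-resistant but functional kinase, since a dose curve that shifts with that allele is your best evidence of mechanism. Your current result leaves room for another target: if the mutant is a null, the inhibitor's complete block exceeds what losing the kinase does. If it's a catalytic point mutant or partial allele, residual or noncatalytic functions could matter.

That other target could be a paralog with the same activity, so search the genome by protein similarity and test close matches as single and combined mutants, with and without inhibitor. Even a copy contributing little total activity might control aggregation, though evidence for that is mixed, so check each mutant's fruiting directly.

Start building strains now. Try substitutions in the binding pocket, checking that they resist inhibition in vitro and still support fruiting. Kinase overexpression is an easier, weaker fallback. On-target analogues should lose potency in the resistant strain and add nothing to the null's defect at doses that affect the parent. If a paralog contributes, use the combined null, provided it leaves enough aggregation to detect a further drop.

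Rank all twelve against purified kinase first, if you can, and include an inactive analogue. Then use 24-well agar plates, with one parent run to find each midpoint and three doses around it across all strains. Keep cell density, agar drying and DMSO constant, and put vehicle and your original inhibitor on every plate. Check viability and motility too, since losing either blocks aggregation.

Aggregation is usually scorable at 24 to 48 hours, so see whether an early timepoint predicts your final scores, and stagger cultures so rounds overlap. Measure aggregate number and area with a fixed Fiji macro, validated against the images you've already counted.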